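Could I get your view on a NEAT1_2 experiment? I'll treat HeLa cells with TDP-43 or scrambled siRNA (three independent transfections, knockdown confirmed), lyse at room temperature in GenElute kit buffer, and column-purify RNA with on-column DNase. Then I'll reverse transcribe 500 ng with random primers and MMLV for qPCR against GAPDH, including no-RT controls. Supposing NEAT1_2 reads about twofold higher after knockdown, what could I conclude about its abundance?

The room-temperature lysis is what catches my eye. NEAT1_2 is the scaffold of paraspeckles, and it is so tightly enmeshed in protein that ordinary guanidinium lysis can leave much of it unextracted, while GAPDH mRNA comes out readily. Would that loss cancel between your groups? Only if the recovered fraction stays constant, and TDP-43 itself binds NEAT1_2 and influences paraspeckle assembly. Going from, say, 20% to 40% recovery would produce your entire effect. Alternatively, tighter packaging could hide a larger rise. Neither replicates nor no-RT controls would reveal this.

A real increase is quite plausible, since TDP-43 favours production of the short isoform. Still, all you could conclude is that twice as much NEAT1_2 was recovered relative to GAPDH, which need not mean that the cells contain twice as much.

I'd split each lysate and heat half at 55 °C for 10 to 20 minutes, or shear it repeatedly through a fine needle, before purification. If the rise persists with that fuller extraction, ideally supported by NEAT1_2 FISH, I'd call it increased abundance.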